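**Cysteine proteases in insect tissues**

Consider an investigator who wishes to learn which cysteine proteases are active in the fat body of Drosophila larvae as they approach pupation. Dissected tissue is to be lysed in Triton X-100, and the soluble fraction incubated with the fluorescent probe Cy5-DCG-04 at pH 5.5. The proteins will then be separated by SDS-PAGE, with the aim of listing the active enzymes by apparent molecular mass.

Begin by incubating the probe for 1 h in 10 mM NaOH and 10% DMSO. Label at 1 µM for 1 h, and list only bands abolished by a 30 min preincubation with 10 µM ALLN. In Triton extracts of ring-stage malaria parasites, the untreated ethyl ester marks several proteins that are not active cysteine proteases, and base reduces this background. Whether fly tissue behaves likewise is unsettled, so the first gel should also carry untreated probe, with and without ALLN. Adopt the treatment if it retains the inhibitor-sensitive bands while diminishing the rest.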